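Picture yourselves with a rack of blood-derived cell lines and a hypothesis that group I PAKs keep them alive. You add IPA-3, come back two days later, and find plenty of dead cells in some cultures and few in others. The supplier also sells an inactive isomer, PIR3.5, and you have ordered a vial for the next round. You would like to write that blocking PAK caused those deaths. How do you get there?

Start by putting that new vial on trial. You will be tempted to regard whatever it kills as IPA-3's background. But "inactive" only describes what it does to PAK. Give HL-60 cells 20 μM for two days, and you should be ready to lose nearly all of them to the control and only about a third to the inhibitor. Try subtracting that! Another line may barely notice it. We don't know why, and the evidence is slim, so check your own cultures.

For every line, set up vehicle alongside 5, 10 and 20 μM of both compounds, using the density and duration of the real experiment. Does the isomer look like vehicle? Then you have evidence against shared redox damage, which still falls short of specificity. Does it kill substantially? Then say so, subtract nothing, and resist announcing that IPA-3 is off-target. You have learned about a different molecule. Your answer must come from an unrelated PAK inhibitor and genetic depletion.

Now, what about the cultures that survived? Perhaps they accumulated less drug. Both cell type and crowding affect that, so hold density constant and take advantage of IPA-3's fluorescence. After an hour, put unstained cells through the cytometer, excite at 405 nanometers and read at 450. Take the treated mean, remove the untreated mean, and divide by diameter cubed. That gives you relative concentration. Score death with propidium iodide so that your dye stays out of the way.

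Next, show me that the kinase was inhibited. Harvest at two hours, since PAK itself disappears as cells die. Blot phospho-PAK2 serine 141 and phospho-cofilin serine 3, plus their totals. Don't count on stathmin serine 16. Look for phosphorylation and survival to decline over similar doses.

That still gives you only a correlation. To write your sentence, suppress PAK comparably by independent means and get the death again. And if you use knockdown, show me the phospho-PAK that remains, because cells can lose most of the protein and keep most of the activity.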